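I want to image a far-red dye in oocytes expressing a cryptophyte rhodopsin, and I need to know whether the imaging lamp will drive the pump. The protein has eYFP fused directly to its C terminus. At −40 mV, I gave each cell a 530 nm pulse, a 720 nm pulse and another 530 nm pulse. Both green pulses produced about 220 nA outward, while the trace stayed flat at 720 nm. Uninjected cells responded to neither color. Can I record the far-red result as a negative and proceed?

The green pulses bracketing your test show that this very fusion was working in the same cells, so you can accept the negative.

A flat trace is suspect when a directly tagged rhodopsin has never produced current, since a C-terminal tag can disable it. That situation calls for an untagged version and one with a targeting leader and the Kir2.1 trafficking signal before the tag. With 220 nA on either side of the test pulse, you have no reason to build either. The ordinary explanation is that the pigment absorbs too little at 720 nm.

Make sure the test pulse matched the intensity, filters and longest exposure you will use for imaging, and repeat it at those settings if it did not. Average several sweeps, subtract the dark baseline and use the remaining noise to state a detection limit. Report no detectable photocurrent at 720 nm under those conditions, then start imaging with the existing construct. Finish each session with a green pulse to confirm that the cell still responds.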